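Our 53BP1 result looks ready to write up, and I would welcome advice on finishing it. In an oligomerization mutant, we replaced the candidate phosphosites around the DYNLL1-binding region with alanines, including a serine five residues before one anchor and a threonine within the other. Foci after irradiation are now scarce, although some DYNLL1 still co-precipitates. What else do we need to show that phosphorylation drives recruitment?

First exclude damage to the binding sites. That serine substitution can loosen DYNLL1 despite sparing the anchor, compounding the threonine change, and residual binding may be insufficient without oligomerization.

Restore everything from at least five residues before each anchor to slightly beyond it, keeping the outside alanines. Separately make serine-only, threonine-only and double mutants. Quantify foci and binding in your current backbone alongside parental and anchorless controls. If they decline together, withhold the phosphorylation claim. Direct weakening is likely but unproven, so check whether unphosphorylated mutant fragments bind less well than unphosphorylated wild type.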